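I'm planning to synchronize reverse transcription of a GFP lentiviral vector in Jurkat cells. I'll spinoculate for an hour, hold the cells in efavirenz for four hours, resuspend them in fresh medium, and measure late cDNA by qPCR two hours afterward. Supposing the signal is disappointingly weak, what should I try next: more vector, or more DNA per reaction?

**Best answer:** Your harvest time assumes that a process resumes when its inhibitor leaves the medium. Reversible binding doesn't promise that, since cells may retain a drug and stalled machinery may deteriorate. If synthesis stays slow after efavirenz, you could mistake poor recovery for poor delivery, and adding material would raise the signal without fixing the timing.

For your drug and cells, this is only a suspicion. But in 293T cells, four hours of 10 μM nevirapine leaves cDNA flat or rising slowly for hours after a medium change, for unknown reasons.

So try a recovery curve next. Run untreated, pulsed and continuously treated cultures with matched medium changes. Measure early and late cDNA at washout, hourly and the next day, against one untreated reference. Call the culture synchronized only if its slope promptly approaches the untreated culture's initial rise.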